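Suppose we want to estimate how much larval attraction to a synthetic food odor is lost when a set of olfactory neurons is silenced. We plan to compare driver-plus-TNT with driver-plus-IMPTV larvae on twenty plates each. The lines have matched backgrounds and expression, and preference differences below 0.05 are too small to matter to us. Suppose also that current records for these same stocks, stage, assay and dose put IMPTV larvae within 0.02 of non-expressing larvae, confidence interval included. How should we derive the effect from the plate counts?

Start with what each plate measures. Its preference index is the number of larvae on the odor side minus the number on the other side, divided by the total. Averaging over plates estimates the preference of that genotype.

Let B be the mean for larvae expressing neither toxin. IMPTV larvae carry a driver, an insertion and a protein that cannot cleave synaptobrevin. Write any loss that comes with those as d, so their mean is I = B − d.

TNT larvae also have their synaptic output blocked, which costs a further amount s. With backgrounds and expression matched, their mean is T = B − d − s.

Subtraction gives I − T = s, whereas the total deficit is B − T = d + s. The usual two-group comparison therefore misses the total by d, and calling I normal misses the baseline by the same amount.

That matters when d is appreciable. It happens with R58F10-GAL4 larvae on dilute synthetic pheromone, where the IMPTV group falls between the non-expressing and TNT groups. In that setting, normal attraction has to be measured in non-expressing animals.

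Here the records already measure d, for the very stocks and conditions to be used, and confine it to within 0.02 of zero. That is well inside the 0.05 we care about. The bound covers protein, driver, insertion and background together, since it compares the complete IMPTV genotype with the baseline. For our purposes, I equals B and I − T equals the total deficit.

Run the two genotypes side by side and calculate their means. The standard error of the difference is √(v₁/20 + v₂/20), where v₁ and v₂ are the variances among plates. Take about two standard errors on either side for a 95% interval.

Go ahead with the two groups, reporting I as normal attraction and I − T as the effect of silencing.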